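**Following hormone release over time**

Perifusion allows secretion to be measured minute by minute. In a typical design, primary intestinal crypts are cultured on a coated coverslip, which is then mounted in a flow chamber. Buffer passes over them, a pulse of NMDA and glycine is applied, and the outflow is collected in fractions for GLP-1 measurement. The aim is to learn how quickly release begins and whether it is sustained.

A declining trace is easily reported as desensitization when the crypts have simply left the coverslip. NMDA receptors are conventionally unblocked by removing Mg²⁺, and established adherent crypts can detach rapidly under that condition. Failure of Mg²⁺-dependent integrin adhesion is a likely but unconfirmed explanation. How far the effect varies with coating and buffer is unsettled, so test it in the chamber you will use.

1. Reserve replicate coverslips from one preparation, and count attached crypts in fields you can find again.

2. Perifuse some with no Mg²⁺ and others with 1.2 mM MgCl₂ for the full protocol. Match flow rate, temperature, pH and mounting. Leave further coverslips in warm medium as controls.

3. Recount the fields and divide each final count by its starting count. A difference between buffers shows dependence on Mg²⁺, without identifying the adhesion molecules involved.

4. If crypts remain in both buffers, confirm viability and secretion and work without Mg²⁺.

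5. If both buffers cause more loss than the controls show, attend to handling. Cold solution can soften Matrigel, and bicarbonate in an ungassed reservoir can become alkaline. Correct these, review the coating and flow, and repeat.

6. If loss occurs only without Mg²⁺, first try 1.2 mM in every reservoir, including the wash. Since no safe lower limit has been established, pilot 1.2, 0.6, 0.3 and 0.1 mM. Adopt the lowest level at which attachment, viability and basal release are maintained.

7. If no reduction is tolerated, try modest KCl depolarization to ease the block. KCl evokes secretion itself, so control runs must receive the same amount.

With Mg²⁺ present, many channels may stay blocked, and an absent response does not exclude functional receptors. GLUTag cells tolerate its omission, although their NMDA responses are unconfirmed in primary cells. Use that line when zero Mg²⁺ is essential and crypts will not hold, and otherwise perifuse crypts at their lowest tolerated concentration.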